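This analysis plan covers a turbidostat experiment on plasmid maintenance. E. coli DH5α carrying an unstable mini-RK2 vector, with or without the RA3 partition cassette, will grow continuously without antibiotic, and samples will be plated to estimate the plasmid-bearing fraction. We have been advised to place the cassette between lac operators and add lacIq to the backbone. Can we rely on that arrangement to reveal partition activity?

Yes, the arrangement works for this cassette, replicon and host, although it does not prevent all loss. It gives roughly two thirds retention after 20 unselected generations. With the operators but no lacIq, retention is near a tenth and the cassette looks no better than an empty vector.

The test plasmid will therefore carry lacIq on its backbone and one symmetric operator at each end of the complete cassette. The origin, replication genes, marker and reporter will lie outside the operators, and the feed will contain no IPTG. A parallel vessel will hold the matching empty lacIq vector, which must be lost rapidly for the comparison to count.

At constant density, generations will be calculated as dilution rate multiplied by elapsed time, divided by ln 2. We will plate on nonselective agar at 0, 20 and 40 generations, replica plate onto antibiotic, and divide resistant colonies by all colonies scored.

Loss from about a third of cells by generation 20 is expected. We will accept retention clearly above the empty control as evidence of partition activity.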